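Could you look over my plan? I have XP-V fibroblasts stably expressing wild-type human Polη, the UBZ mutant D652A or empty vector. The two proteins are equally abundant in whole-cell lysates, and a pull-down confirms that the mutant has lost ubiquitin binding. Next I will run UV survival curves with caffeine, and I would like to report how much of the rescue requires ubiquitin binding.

Add a construct lacking the whole UBZ: residues 1–511 with a C-terminal nuclear localization signal. UBZ point mutants can accumulate poorly on chromatin and rescue much worse than this truncation, so D652A alone may exaggerate the requirement. Neither of your checks would reveal that.

The truncation also loses the PCNA-binding box PIP2, so compare it with a full-length PIP2 mutant. Because PIP boxes can mask a UBZ contribution, also compare a full-length PIP1/PIP2/PIP3 mutant with the truncation mutated in PIP1 and PIP3. Weaker rescue by the latter supports a UBZ role.

For every construct, with and without UV, extract with mild detergent, digest the pellet with micrococcal nuclease, and blot whole-cell, soluble, chromatin and insoluble fractions.

In expression-matched pools, use the doses leaving 37% survival to calculate rescue lost as (wild type − construct)/(wild type − vector). If D652A is depleted from chromatin and underperforms the truncation, report the truncation's loss minus the PIP2 mutant's. Expect a partial contribution, and call it approximate, since RAD18-binding, REV1-binding and regulatory sites are also missing.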